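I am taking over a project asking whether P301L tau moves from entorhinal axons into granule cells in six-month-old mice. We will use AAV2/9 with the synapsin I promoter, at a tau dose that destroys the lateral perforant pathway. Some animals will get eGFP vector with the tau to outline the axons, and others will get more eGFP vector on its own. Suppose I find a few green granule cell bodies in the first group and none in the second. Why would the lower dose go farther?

The difference that matters is whether the axons survive. Once tau destroys this pathway, accompanying eGFP appears in scattered granule cells. With the pathway intact, even the larger dose stays inside it. Most likely, vector gets out of dying terminals and transduces those cells, but I cannot rule out their picking up spilled protein. Either way, a clean eGFP-only dentate cannot show that tau has any special mobility.

So the mixed injection is my key control. I will use 2 billion particles of each vector, keep the eGFP-only group at 3 billion, and examine granule cells at five weeks, along with source neuron survival and terminal loss.

Green cells will not tell me the mechanism. For that I will run in situ hybridization for transgene RNA. A signal would point to vector transfer. No signal would favor protein uptake, as long as I can detect weakly transduced neurons.

If eGFP is downstream, I will write that granule cells contain tau and leave them out of any claim of tau-specific propagation.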